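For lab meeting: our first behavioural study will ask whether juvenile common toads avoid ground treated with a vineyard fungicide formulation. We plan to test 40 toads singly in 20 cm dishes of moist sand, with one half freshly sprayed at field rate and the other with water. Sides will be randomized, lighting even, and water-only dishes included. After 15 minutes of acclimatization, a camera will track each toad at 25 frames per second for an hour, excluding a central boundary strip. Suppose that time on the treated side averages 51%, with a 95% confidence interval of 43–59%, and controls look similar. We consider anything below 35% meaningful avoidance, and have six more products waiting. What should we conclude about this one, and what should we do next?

Your interval lies well above 35%, so too few animals is not the problem. What matters is whether toads that would avoid this product could still produce an average of 51%.

A preference for one side of the room is handled by randomization, even lighting and the water controls. Spray spreading through the sand could blur the choice, but it is unlikely to equalize two halves of a dish so quickly, and you exclude the boundary.

Immobility is a stronger candidate, because toads that freeze on a random side also average 50%. However, if all forty did that, the standard deviation would be about 50 percentage points, and your interval implies about 25. Many must therefore have visited both sides, although that spread is compatible with only a handful of independent choices each. Filming at 25 frames per second adds no further choices.

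The explanation that survives is timing. Recently handled toads may spend their first hour circling the wall and trying to escape, whatever is underfoot. From general toad biology, I also know that they absorb water through the belly skin while sitting on damp ground. A formulation that becomes unpleasant through uptake or gradual irritation might influence where they rest only hours later. Both indifference and delayed avoidance would give your result, including the similar controls, and a trial ending 75 minutes after placement cannot separate them. I cannot say that delayed avoidance occurs, but it is a serious enough risk that screening six more products this way could yield six more ambiguous negatives.

You can report with good confidence that there was no meaningful average avoidance during the recorded hour, while leaving open whether toads avoid this product over longer contact. Next, retest it with fresh toads and water controls for about 24 hours, on sand that stays moist, using infrared imaging through the dark period. Analyse preference in time blocks chosen beforehand, with each toad as the replicate, and let that time course set the trial length for the other six.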